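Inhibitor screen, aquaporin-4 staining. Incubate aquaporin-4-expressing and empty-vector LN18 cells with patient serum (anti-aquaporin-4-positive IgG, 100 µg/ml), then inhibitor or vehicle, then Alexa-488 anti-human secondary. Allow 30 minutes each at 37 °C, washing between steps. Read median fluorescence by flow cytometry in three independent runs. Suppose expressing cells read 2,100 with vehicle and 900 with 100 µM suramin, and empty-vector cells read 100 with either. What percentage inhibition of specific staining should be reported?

Specific staining is the signal that depends on aquaporin-4, so first subtract the matching empty-vector reading, which accounts for autofluorescence and nonspecific antibody binding. That background is 100 under both conditions, giving no sign that suramin adds fluorescence or changes nonspecific staining.

With vehicle, specific staining is 2,100 − 100 = 2,000. With suramin, it is 900 − 100 = 800. The fraction remaining is therefore 800/2,000, or 0.40. Using the raw readings would give about 57% inhibition, a slight underestimate because it counts background as signal that could be inhibited.

At 37 °C, some bound IgG may dissociate or be internalised before the secondary antibody arrives. However, vehicle-treated cells spend the same time at the same temperature and receive the same washes, so those routine losses are already included in the reference value. Free suramin is also washed away before the secondary is added, leaving little to interfere with that reagent in solution. Because suramin follows the patient IgG, the figure describes a reduction in staining of antibody that was already bound.

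Calculate inhibition within each of the three runs against its own controls, and give the mean and standard deviation. For the readings supplied, the calculation is 100 × (1 − 800/2,000), so report **60% inhibition of specific staining at 100 µM suramin**.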